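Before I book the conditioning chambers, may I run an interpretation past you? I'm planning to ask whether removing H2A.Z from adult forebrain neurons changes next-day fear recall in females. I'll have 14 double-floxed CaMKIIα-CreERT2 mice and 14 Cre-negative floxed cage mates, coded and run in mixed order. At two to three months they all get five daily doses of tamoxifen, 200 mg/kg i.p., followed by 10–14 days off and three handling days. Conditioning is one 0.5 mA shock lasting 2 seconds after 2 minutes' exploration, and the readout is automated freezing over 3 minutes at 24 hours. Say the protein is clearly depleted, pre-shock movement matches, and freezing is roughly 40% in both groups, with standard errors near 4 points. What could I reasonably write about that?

The tamoxifen catches my eye first, since that's a hefty dose of an oestrogen receptor modulator in females, and it can disturb cycling beyond your washout. Could it be hiding an effect? Both groups get the same course, so any general shift in freezing is shared. It would have to cancel the effect of H2A.Z loss specifically, or push everyone to a floor or ceiling. There's no particular sign of the former, and 40% leaves plenty of room in both directions, so I'm comfortable with the comparison.

With the protein depleted and baseline movement matched, what remains is precision. Standard errors of 4 give about 5.7 on the difference, so the 95% interval is roughly 12 points either way. That argues against a large change, though a modest one could be missed.

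You could write: "Depleting H2A.Z in adult forebrain excitatory neurons did not detectably alter freezing 24 hours after single-shock conditioning in female mice, compared with tamoxifen-treated controls." Give the difference and its interval alongside, and go ahead and book the chambers.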